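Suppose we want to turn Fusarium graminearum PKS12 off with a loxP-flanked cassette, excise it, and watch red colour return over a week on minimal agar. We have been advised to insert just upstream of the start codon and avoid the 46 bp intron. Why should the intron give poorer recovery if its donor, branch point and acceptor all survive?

Colour requires enzyme, which requires correctly spliced RNA. Excision leaves 34 bp of loxP, so the intron becomes at least 46 + 34 = 80 bp and gains two inverted repeats. This scar can substantially impair the gene despite intact signals. Folding near the branch point or added length might hinder splicing, but the cause is unsettled. An upstream scar avoids both and allows much better recovery.

Because results differ between labs, compare excisants' colour onset and intensity beside the wild type. Insert 7 bp before the start codon, expect largely restored colour, and switch to scarless replacement if it lags.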